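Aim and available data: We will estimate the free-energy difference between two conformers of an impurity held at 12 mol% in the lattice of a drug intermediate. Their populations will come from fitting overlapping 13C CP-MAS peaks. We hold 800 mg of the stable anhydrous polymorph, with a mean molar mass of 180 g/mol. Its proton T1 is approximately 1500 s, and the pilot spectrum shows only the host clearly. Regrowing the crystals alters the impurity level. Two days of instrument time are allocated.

Rationale: Untreated powder would allow fewer than 100 scans, too few for a reliable population ratio. We will therefore introduce a paramagnetic relaxation agent by vigorous dry milling. This can lower T1 to the order of 1 s while retaining the polymorph. Because signal-to-noise in a fixed time varies as 1/√T1, the potential gain is thirtyfold or so.

1. We will collect a reference powder diffractogram and set aside untreated material.
2. Anhydrous CuCl2 will be weighed as sample mass × (134.45/M) × x/(1 − x), where M is the mean molar mass and x is 0.016. A 200 mg portion requires 2.4 mg.
3. The mixture will be ball-milled at 30 Hz for 30 minutes with no liquid.
4. A second diffractogram will be examined for additional phases, an amorphous halo and peak shifts indicating altered impurity content. Any change will prompt gentler milling of a new portion.
5. Saturation recovery will use logarithmically spaced delays over 0.01–30 s, centred on 1 s, with a few much longer delays to expose poorly doped material. If recovery is slow, we will increase the milling or copper and reassess structure and linewidths.
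6. The spectrum will be acquired with a recycle delay of 1.3 × T1. At a T1 of 1 s, 36,000 scans require about 13 hours.
7. Fitted populations will be compared with a disorder refinement of an undoped single crystal, since matching powder patterns cannot establish that populations survived milling.
8. We will calculate ΔG = −RT ln(p₂/p₁) from the populations p₁ and p₂, stating the assumption that the conformers are at equilibrium.

Limitations: The milling conditions have narrow support and are not optimized, and the separate contributions of copper and grinding are unknown. If the solid amorphizes or reacts with copper, we will not derive an energy from it.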